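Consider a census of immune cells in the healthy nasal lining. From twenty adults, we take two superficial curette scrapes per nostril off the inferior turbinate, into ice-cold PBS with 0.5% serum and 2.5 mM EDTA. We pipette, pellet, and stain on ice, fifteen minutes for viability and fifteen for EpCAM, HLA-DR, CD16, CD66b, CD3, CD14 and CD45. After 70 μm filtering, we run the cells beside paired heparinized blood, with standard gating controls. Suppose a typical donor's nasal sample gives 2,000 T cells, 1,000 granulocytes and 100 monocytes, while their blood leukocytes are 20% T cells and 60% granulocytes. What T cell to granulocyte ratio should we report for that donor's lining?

Flow immunophenotyping was developed largely on blood, where cells are already separate and all belong to one compartment. A nasal scrape guarantees neither property.

The first concern is release. T cells lodged within epithelial fragments could stay on the filter while loose surface granulocytes pass, lowering the ratio. However, superficial scrapes contain little collagenous stroma, and EDTA with pipetting loosens epithelial junctions. A twofold error would require granulocytes to be recovered twice as efficiently as T cells. A smaller bias is more likely unless substantial clumps remain.

The second concern is blood entering the scrape. This donor's blood has one T cell per three granulocytes, whereas the scrape has two per granulocyte, a sixfold enrichment. Even if every granulocyte came from blood, only about 330 of the 2,000 T cells would accompany them, so bleeding cannot explain the T cell predominance. The exact ratio is more sensitive: if half the granulocytes came from blood, the local ratio would be about 3.7. That takes only roughly 0.1 µL of blood, but would bring around half a million red cells. With no lysis step, these should be evident as abundant small events lacking CD45 and EpCAM, provided the acquisition threshold includes them. Gentle scrapes mainly collect avascular epithelium, so flagging bloody samples is more defensible than subtracting an assumed contribution.

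The ratio to report is 2,000 divided by 1,000, or 2:1, for cells recovered from the superficial inferior turbinate lining, alongside 1:3 for paired blood.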